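An "uncoupling" mutation is supposed to provide a receptor that cannot signal. Yet an overexpressed β2 adrenergic receptor with such a mutation still produces a strong calcium response, although little reaches the cell surface. Abundant expression and amplification probably hide the impairment. A forgiving assay can make a damaged component look almost whole.

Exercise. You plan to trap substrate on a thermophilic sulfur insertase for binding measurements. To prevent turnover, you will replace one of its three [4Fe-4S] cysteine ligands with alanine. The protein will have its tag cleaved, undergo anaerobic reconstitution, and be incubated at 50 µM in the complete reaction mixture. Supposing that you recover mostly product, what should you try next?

Solution. The design relies on one alteration to stop a process completely. If it only hinders the process, favourable conditions can make up much of the difference. Like the receptor, this protein is both impaired and abundant. It also gets help that the receptor lacks, since reconstitution probably restocks its weakened site. Dilution would therefore only slow the conversion, and blaming wild-type contamination could waste weeks in repurification.

Test the variant itself first. With one ligand gone, the reconstituted insertase can keep about two-thirds of its activity and nearly all its cluster absorbance. Compare A410/A280 with wild type directly after purification, at matched air exposure, and again after reconstitution and desalting. A rise from about half to nearly equal would point to refilling. Next make the pairwise doubles and the triple, which should lose activity progressively. Take the triple as the leading candidate, and confirm that it folds, still binds substrate and makes negligible product at 50 µM over the full incubation.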